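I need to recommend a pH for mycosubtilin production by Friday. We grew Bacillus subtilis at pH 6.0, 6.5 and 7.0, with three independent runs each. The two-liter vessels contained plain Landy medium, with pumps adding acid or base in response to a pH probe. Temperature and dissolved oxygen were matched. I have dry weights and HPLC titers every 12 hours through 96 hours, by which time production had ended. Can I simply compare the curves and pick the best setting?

Yes, compare them directly. Such rankings can mislead when acidic cultures are buffered with MES and the others with MOPS, because MES can suppress lipopeptide production and make low pH look poor. Your vessels held pH by automatic titration and contained neither buffer, so that problem cannot arise.

Plot mean titer against time for each setpoint. Compare the peak titers by analysis of variance, treating each run as one replicate. Recommend the best pH together with its harvest time, and report a tie where the differences are within experimental uncertainty.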